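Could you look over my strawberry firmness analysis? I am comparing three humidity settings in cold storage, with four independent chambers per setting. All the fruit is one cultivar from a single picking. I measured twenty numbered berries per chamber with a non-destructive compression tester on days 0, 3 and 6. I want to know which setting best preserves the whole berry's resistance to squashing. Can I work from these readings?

Yes, you can. Separate hand scores for skin and flesh matter in genetic mapping or prediction, where compression may blur inherited differences between the tissues. You have one cultivar, and whole-berry resistance is exactly what you want to know, so there is no genetic signal to lose.

Fit the readings with humidity, day and their interaction as fixed effects, and chamber and berry within chamber as random effects. Compare the declines from day 0, with confidence intervals, and choose the setting that loses the least firmness.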